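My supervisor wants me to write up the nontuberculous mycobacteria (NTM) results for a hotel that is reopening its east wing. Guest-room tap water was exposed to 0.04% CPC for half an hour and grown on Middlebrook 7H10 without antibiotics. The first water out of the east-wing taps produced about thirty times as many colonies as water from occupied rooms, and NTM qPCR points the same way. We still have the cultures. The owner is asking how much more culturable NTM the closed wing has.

I should identify the colonies before quoting any ratio. That means running MALDI-TOF on a random tenth or more from each sample, then scaling its CFU/L by the fraction of analyzed isolates that prove to be NTM. CPC only thins out competitors, so heavily colonized east-wing water could read tenfold too high while cleaner rooms barely shift. Standing water can boost NTM DNA and competitors together, making the qPCR agreement inconclusive. I'll request heterotrophic counts to locate the risk, and describe any low corrected count with high qPCR as an unreliable culture.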